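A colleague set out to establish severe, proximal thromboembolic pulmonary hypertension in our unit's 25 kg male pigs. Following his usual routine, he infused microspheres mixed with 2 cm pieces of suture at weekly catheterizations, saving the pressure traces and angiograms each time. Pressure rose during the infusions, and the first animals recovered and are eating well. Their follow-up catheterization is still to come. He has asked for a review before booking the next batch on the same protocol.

This mixture is likely to leave mild, peripheral disease. A rise during infusion does not establish lasting obstruction, and giving more fragments risks acute right ventricular failure without assuring central plugs. He should first check where the material lodged.

For the next batch, the essential change is length. Sterile size 0 silk cut to 15 cm stays in the main and lobar arteries and becomes coated with fibrin. The beads can go, and neither clot nor drugs need replace them.

He should drive in one strand per forceful saline flush, typically 15–30 in all, while recording pressure. Week one treats the left lung, week two the right beyond its cranial lobe branch, and week three the left again. The respective cutoffs are mean pulmonary pressures over 40, 45 and 50 mmHg. Declining output, systemic mean under 60 mmHg or complete occlusion overrides them.

Four weeks on, he can expect about 50 mmHg. Losses remain possible and the approach has little replication, so early angiographic and necropsy confirmation is worthwhile.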